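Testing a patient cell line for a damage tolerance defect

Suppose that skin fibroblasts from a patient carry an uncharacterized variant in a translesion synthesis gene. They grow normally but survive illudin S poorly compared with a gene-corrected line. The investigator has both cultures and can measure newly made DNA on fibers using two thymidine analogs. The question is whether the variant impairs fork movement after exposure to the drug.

Leave about three hours between drug washout and the second label. Illudin S requires activation and its effect builds for hours, so immediate labeling can hide a defect.

Pulse with CldU for 30 minutes, wash, and treat for one hour at 50 ng/ml. Wash again, wait in fresh medium, and pulse with IdU for 30 minutes. Losing contiguous tracks is an acceptable price. Score the colors separately and compare median IdU/median CldU with matched vehicle controls. The interval is provisional, so test zero, one and three hours in unfamiliar cells.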